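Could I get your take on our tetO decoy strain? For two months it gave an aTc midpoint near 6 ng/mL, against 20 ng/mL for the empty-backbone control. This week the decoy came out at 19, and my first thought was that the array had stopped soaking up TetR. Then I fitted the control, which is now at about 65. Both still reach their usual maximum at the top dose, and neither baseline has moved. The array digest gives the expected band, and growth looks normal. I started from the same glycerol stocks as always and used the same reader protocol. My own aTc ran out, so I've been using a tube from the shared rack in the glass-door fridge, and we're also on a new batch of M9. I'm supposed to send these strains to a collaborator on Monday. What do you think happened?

I think the shared aTc has about a third of the potency of your old tube, and your strains are fine. Both midpoints rose about 3.2-fold, so the decoy is still about 3.4 times as sensitive as the control, compared with 3.3 before. A failed array would have closed that gap. aTc is light sensitive, so a glass-door fridge is a likely place for it to decay, though the tube could also have been made at a different concentration. Your top dose is evidently still enough to saturate.

The M9 is the runner-up, since magnesium binds tetracyclines and affects their uptake. Check the batch recipe, particularly the MgSO4.

You can separate the two in one plate. Make fresh aTc from powder, or borrow a stock that has been kept frozen and dark, and run both strains with fresh and shared aTc in the new M9. Use zero plus twofold steps from about 0.4 to 400 ng/mL. In the remaining rows, test fresh aTc in the old M9 or an independently made batch. If fresh aTc restores midpoints near 6 and 20 in the new medium, it was the tube. If only the other M9 restores them, remake the medium. If neither does, your original stock may have been stronger than labelled, so recalibrate against a carefully weighed one.

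I'd send the strains on Monday even if you can't run that first. Include the control, and tell your collaborator to expect a roughly threefold lower midpoint for the decoy, with absolute values depending on their aTc and medium. They should titrate the pair side by side on arrival.

Keep your new stock in small, foil-wrapped aliquots at −20 °C, and put a note on the shared tube, since anyone using it only at saturating doses may not have noticed.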